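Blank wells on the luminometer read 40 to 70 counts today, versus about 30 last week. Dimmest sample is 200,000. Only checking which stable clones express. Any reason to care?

No. Your dimmest sample is nearly 3,000 times the highest blank, so the background cannot change which clones you call positive. A shift of a few tens of counts is ordinary variation, often from plate afterglow or a little light from bright neighboring wells.

Go ahead and pick your clones. If you haven't already, include a well of untransfected parental cells as the true negative, and allow for cell number if you want to rank expression. I would only look into the blanks if they kept climbing into the hundreds or thousands.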